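Bacteria that are being lysed by an antibiotic can give different rupture times in a perfusion device and on an agarose pad. In E. coli treated with the β-lactam cephalexin, the membrane bulges out through the damaged wall, swells and ruptures. On pads, the bulge lifetime, from its appearance to its rupture, is about three minutes. Under perfusion, bulges last longer on average, even when nothing protective is added to the medium. If you perfuse a protective treatment and compare it only with pads, you credit the treatment with the effect of the device as well.

Flow also detaches some bulges, which can then stay intact without growing. This is the likely reason for the longer lifetimes. However, chambers also differ from pads in confinement, medium renewal and drug delivery, which could affect attached bulges too.

Whichever explanation holds, a control isolates a treatment only if it shares the device and handling. Run a flow-only control with the same device, flow rate, antibiotic and medium switch, leaving out just the test treatment, and measure the treatment's effect against it. Perfusion with enough sorbitol, for example, typically postpones rupture for tens of minutes, but only the delay beyond the flow-only control can be assigned to the sorbitol.

To check your own setup, split one culture between a pad and your device, with the same antibiotic and medium and no test treatment, and compare bulge lifetimes scored identically. A reproducible difference means that pads cannot serve as the control for your perfused treatments.

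If lifetimes are longer in the device, the first thing to try in the analysis is scoring detachment as its own outcome, because a free bulge's survival is a different measurement from its parent cell's survival. Note when a bulge separates from its cell, and report the detached fraction alongside the lifetimes for each condition. Whether this closes the gap with pads isn't established, so keep the flow-only control.

The longer lifetimes are known for E. coli MG1655 in LB with 50 μg/mL cephalexin at 37°C. The effect isn't established for other species, drugs or media, and neither is a flow rate gentle enough to avoid it. Pads remain a suitable control for treatments that are also run on pads. For anything perfused, assume that the device may shift lifetimes, and include a matched flow-only control from the first experiment.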